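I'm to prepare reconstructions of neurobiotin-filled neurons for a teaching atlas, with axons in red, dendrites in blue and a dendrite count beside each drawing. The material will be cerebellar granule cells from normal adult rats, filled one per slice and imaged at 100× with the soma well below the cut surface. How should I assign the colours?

Overlap between labelled neighbours would worry most people, but each slice will have just one fill. I'm inclined to find the axon and colour everything else blue, which is safe only when the thing I pick out really comes singly. Otherwise its fellows disappear into the remainder. That can happen with vasopressin magnocellular neurons, whose additional axon-like processes get counted as dendrites.

These, though, are mature cerebellar granule cells, whose anatomy is long established. They have about four short dendrites ending in claws, and one thin axon that ascends to the molecular layer and divides into a parallel fiber. Even when that axon starts from a dendrite, there is just one.

I'll find the ascending fiber, colour it red from its origin, colour the other processes blue, and count those as dendrites.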